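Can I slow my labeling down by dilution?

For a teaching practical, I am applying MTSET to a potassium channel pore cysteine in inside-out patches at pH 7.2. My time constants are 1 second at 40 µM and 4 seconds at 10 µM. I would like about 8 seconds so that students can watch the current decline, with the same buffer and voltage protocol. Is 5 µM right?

Your fourfold dilution already gives fourfold slowing, so yes, use 5 µM. Proportional scaling can fail when modification nears saturation, as it may with millimolar reagent and a slowly exposed cysteine. The time constant then approaches a floor. Your values extrapolate to zero on a plot of τ against 1/C, so no such floor matters here.

The usual calculation gives k = 1/(τC) = 25,000 M⁻¹ s⁻¹, predicting 8 seconds at 5 µM. Make the solution fresh and apply it for 32 to 40 seconds to cover four to five time constants.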